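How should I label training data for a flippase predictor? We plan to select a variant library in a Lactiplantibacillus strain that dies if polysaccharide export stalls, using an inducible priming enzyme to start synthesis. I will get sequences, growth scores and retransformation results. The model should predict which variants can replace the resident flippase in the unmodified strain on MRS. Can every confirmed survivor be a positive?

No, those labels would teach it to predict rescue under induction. In serotype 2 pneumococcus, most Cps23BJ variants selected with induced pathway entry fail with native entry, despite passing retransformation.

Retest yours on MRS with the priming enzyme under native control. Install each at the native flippase locus while an inducible native flippase keeps the cells alive, then withdraw inducer. Delete that backup from the growers and confirm growth and polymer. Label those variants positive, and mark the others as rescuing only under selection.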